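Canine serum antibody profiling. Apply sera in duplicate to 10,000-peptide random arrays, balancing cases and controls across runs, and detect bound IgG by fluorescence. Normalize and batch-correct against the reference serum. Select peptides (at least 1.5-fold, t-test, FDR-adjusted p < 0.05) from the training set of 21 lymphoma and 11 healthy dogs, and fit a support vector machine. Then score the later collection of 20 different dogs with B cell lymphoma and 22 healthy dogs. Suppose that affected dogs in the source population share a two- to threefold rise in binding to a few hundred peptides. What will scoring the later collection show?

With only 32 training dogs and 10,000 peptides, a classifier could fit chance differences. However, the 42 later dogs play no part in selection or fitting, so chance patterns would not carry over, and luck alone would rarely get more than about two-thirds right. A shared two- to threefold rise comfortably exceeds the selection cutoff, and with ordinary between-dog scatter many true peptides will pass. Combining them averages out much of the noise.

Scoring should therefore separate lymphoma from healthy dogs well, with most of both groups called correctly and accuracy roughly 90% or better. Report sensitivity and specificity with confidence intervals, since each misclassified dog moves one of them by about five points.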